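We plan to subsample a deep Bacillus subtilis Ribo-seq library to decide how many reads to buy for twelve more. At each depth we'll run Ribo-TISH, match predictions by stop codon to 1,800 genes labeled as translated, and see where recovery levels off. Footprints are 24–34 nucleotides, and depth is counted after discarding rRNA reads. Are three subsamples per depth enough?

Ribosomal RNA often distorts depth estimates, but you've already excluded it. Before choosing replicates, notice that your score identifies a whole object by one end. Any piece carrying that end earns full credit, and repeating the measurement only makes the overestimate more precise.

On bacterial data, Ribo-TISH mostly reports short fragments nested within genes, and every in-frame fragment has its gene's stop. Recovery can look roughly tenfold better than it is, so you could budget for a depth that yields few complete ORFs.

A shared stop doesn't establish recovery. Require one prediction to cover 70% of the gene, and the gene 70% of that prediction, using coding coordinates with `bedtools intersect -u -s -f 0.7 -r`. Draw the curve again at 0.01 and 0.9. Three subsamples is a reasonable start, but score the full library first. If its strict values sit far below the loose one, inspect the lost genes for fragments and try DeepRibo or REPARATION before ordering reads.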